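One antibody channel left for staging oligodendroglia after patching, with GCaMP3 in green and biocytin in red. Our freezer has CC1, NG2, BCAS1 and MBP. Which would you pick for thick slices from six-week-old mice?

I would pick MBP, in far red with an Alexa 647 secondary. Your recording usually separates precursors from differentiated oligodendrocytes, but passive currents and CC1 do not establish that a cell is myelinating. GCaMP3 can fade with maturation, at least in NG2-CreER mice, so passive cells chosen by live fluorescence may be mostly premyelinating, even in adults.

Precursors usually have rectifying current-voltage curves, voltage-gated sodium currents and radial processes without sheaths. Premyelinating cells have dense arbors and often already linear curves, whereas myelinating cells have low input resistance and parallel, MBP-positive internodes. Surrounding myelin makes MBP hard to attribute, so trace filled processes into sheaths in confocal sections about 0.3 µm apart. Without sheaths, call a passive oligodendrocyte differentiating.

Choose CC1 if you only need to confirm differentiation, since it labels the cell body and is easy to assign. BCAS1 is better if your question specifically concerns premyelinating and newly myelinating cells. Choose NG2 if you mainly patch precursors and need positive confirmation, although it is sensitive to fixation and also labels pericytes.

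For 250 to 300 µm slices, fix in 4% paraformaldehyde for one to two hours at room temperature, wash, and block for two hours in 5 to 10% serum with 1% Triton (0.5% for CC1). Start with MBP at 1:100 for four nights, or CC1 at 1:100 to 1:200 for two to three days, at 4 °C with rocking, followed by secondary at 1:500 and streptavidin overnight. CC1 is a mouse IgG2b, so an isotype-specific secondary reduces background from endogenous immunoglobulin. Avoid heat retrieval, which destroys native GCaMP fluorescence.

Withdraw the pipette slowly so that the soma stays in the slice, and note which face you patched so you can mount it towards the coverslip. Whole-cell dialysis can weaken cytoplasmic staining, so keep recordings short where possible and try a spare slice first. Only score a cell as negative if neighbouring myelin or cells at the same depth are clearly stained.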